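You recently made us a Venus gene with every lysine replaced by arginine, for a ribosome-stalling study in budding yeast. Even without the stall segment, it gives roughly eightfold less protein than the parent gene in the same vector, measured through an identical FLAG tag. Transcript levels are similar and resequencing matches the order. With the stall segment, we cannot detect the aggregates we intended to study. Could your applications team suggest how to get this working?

We suggest changing the carrier, or returning to the parent Venus in an ltn1Δ strain if you can delete the ligase. Eightfold less protein from similar transcript levels, even without a stall, most likely means that the substituted Venus folds poorly and is degraded. The remainder may acquire CAT tails yet be too scarce to aggregate detectably, and remaking the same gene would not help.

If Ltn1 must remain active, use a Protein A ZZ domain, which stays abundant with every lysine replaced by arginine. FLAG contains two lysines, so use an N-terminal HA tag and lysine-free junctions. Follow it with a hammerhead ribozyme and in-frame GFP, with no intervening stop, so that ribosomes stall at the cleaved end. Keep this pairing, since the stall trigger may matter too. First check that versions with and without lysines give similar bands when a stop precedes the ribozyme. A superfolder scaffold is a less certain alternative needing the same check.

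Also check the ordered Venus sequence for codon choice. Yeast decodes CGA and CGG poorly, especially adjacent CGA codons. If these are common, recode mainly with AGA. Less likely, the protein is insoluble and is being discarded when you clear the lysate.

To distinguish these causes, run a cycloheximide chase on both no-stall Venus constructs, sampling at 0, 30, 60 and 120 minutes, and blot whole-cell extracts alongside supernatant and pellet. Faster loss of the variant indicates instability, a scarce but stable protein suggests poor translation, and signal in the pellet indicates insolubility. Low fluorescence relative to FLAG signal also supports misfolding.

For the aggregation experiment, compare the ZZ reporter in wild type and rqc2Δ, or the parent stall reporter in wild type, ltn1Δ and ltn1Δ rqc2Δ, with a no-stall control. Keep the tag at the N terminus so that arrested chains carry it. Lyse 10 to 20 OD units of log-phase cells, clear only at about 500 g, and transfer the stacking gel too. Look for a tailing smear and, separately, high molecular weight material, both disappearing without Rqc2. If these are faint, try a stronger promoter or a 2-micron vector.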